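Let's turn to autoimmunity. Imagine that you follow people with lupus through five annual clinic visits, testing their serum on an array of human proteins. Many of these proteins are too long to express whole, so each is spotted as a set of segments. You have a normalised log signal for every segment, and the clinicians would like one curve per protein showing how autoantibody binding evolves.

Many of you would pick the brightest segment. Now picture one sitting at fourteen every year while two others climb from eight to eleven. Your curve stays at fourteen. You check that the same segment wins each year, and it does, so you feel reassured. Yet that segment may be saturated, and you have missed all the change. Average the three and your curve rises from ten to twelve.

So ask whether the segments move in step. Correlate each pair across visits within a patient, then average over pairs and patients. Be suspicious when a bright protein does no better than proteins near background. Plot its segments and examine the raw intensities.

If you see a high, level line above moving ones, take the mean of all the log signals at every visit. Yes, keep the bright one, because it may be the patient's strongest real response. Should the average barely move, show that segment and the others separately as well. We have little evidence on whether autoantigens commonly behave like this, which is why you look before choosing.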